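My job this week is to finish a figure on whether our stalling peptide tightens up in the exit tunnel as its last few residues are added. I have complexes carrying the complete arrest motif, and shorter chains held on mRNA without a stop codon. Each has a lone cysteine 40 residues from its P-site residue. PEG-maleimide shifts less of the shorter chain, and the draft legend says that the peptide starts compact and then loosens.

Would a cysteine that far back even be inside? At 3.5 Å per residue, a 100 Å tunnel takes about 28 extended residues, or about 34 if ten are helical. Probably both sites are out, then. Exposed sites top out at different levels in different constructs, sometimes lower for the extended one, so this legend might tell the story in reverse. Shielding by external structure could explain such differences, but that is untested.

I have to walk the cysteine inward through 45, 40, 35, 30, 25 and 20, counting from each chain's own P-site residue and continuing until both ends flatten. Every sample gets the same labelling reaction. I will work out background-corrected shifted/(shifted + unshifted), scale each series so that its own outer plateau equals one, and mark the interval where it drops through 0.5. Whichever chain stays protected further out is the more compact.

I also want the complete motif on mRNA without a stop codon, to see that holding it this way preserves its boundary, and RNase-released samples to show that hidden cysteines can react. For now, the legend should say only that accessibility at position 40 differs.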